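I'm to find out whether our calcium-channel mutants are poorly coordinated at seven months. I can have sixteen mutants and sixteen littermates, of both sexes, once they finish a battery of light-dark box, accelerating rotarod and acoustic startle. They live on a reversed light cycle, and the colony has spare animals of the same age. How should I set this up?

These subjects will already have met the challenge I'd use to expose a weakness. A familiar stress often does less than a new one, probably because the system adjusts. In infected cultures, a drug that blocks compartment acidification can leave virus yield normal if present throughout, yet slash it if added during rapid replication, possibly because long-exposed cells compensate.

My stress is the rod, and the adjustment would be learning. Clumsy mutants could catch up, and I'd wrongly call them normal.

The evidence is thin, but a few accelerating sessions, even given equally to both genotypes, may hide a clear deficit at every speed of a hard fixed-speed test. So I'll reserve untested littermates and make 20 to 32 RPM their first motor test. Failing that, I'll give the battery mice two trials on a rapidly reversing rod, repeating the familiar protocol that week to control for age. Any null from them will be reported with their rotarod history attached.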